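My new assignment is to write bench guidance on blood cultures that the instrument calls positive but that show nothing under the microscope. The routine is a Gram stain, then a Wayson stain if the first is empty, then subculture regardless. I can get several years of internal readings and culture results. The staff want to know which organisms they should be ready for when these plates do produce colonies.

Most people would start by copying out our commonest isolates, with staphylococci at the top. But that list mainly describes organisms we can see. To reach these plates unannounced, an organism has to evade two smears, and yeasts do that so much more often that they can overtake far commoner bacteria.

So I need separate miss rates. I will take the original readings, since final reports may reflect a second look, and remove control samples. For each group, keeping Candida albicans on its own line, I will count Gram detections (G), Wayson-only detections (W) and complete misses (M). W/(W+M) tells me how much the second stain recovers, and M/(G+W+M) tells me how often both fail. Each group's portion of the total M gives the order for my guidance. I must also reconcile rescued, missed and sterile cultures with the number initially read as negative.

Meanwhile, my draft will say to expect yeasts, mainly C. albicans, in about half of those that grow. That figure may travel poorly between laboratories, so our records get the last word.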